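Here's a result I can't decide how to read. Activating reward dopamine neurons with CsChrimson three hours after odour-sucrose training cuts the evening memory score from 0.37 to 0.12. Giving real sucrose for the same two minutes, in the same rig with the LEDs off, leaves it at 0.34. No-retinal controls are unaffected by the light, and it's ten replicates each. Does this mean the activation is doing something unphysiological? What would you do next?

Not necessarily. My first suspect is where you gave the sucrose. Sugar alone can weaken an odour-sucrose memory in a housing vial yet leave it intact in a T-maze tube, whereas activating reward dopamine neurons weakens it in either. The critical feature of the vial is unknown, so check whether your rig behaves like the maze.

Three hours after training, give two minutes of dried sucrose paper or plain paper, either in the rig or in agar vials like those used for starvation. Add no odour, since pairing the sugar with a new one can protect the memory. If sucrose works only in vials, the setting explains your negative result, though light and sugar may still act by different routes.

If sucrose fails in both, I'd work through these in order, running the first two together.

1. The light may be a much larger dose. Try your present intensity, a third and a tenth, and also use each in place of sugar during training. If a setting that teaches about as well as sucrose still reduces memory, simple overdrive is less likely. If only the strongest does, be cautious about a natural role.

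2. The flies may have eaten little sucrose. Add blue dye and inspect abdomens straight after the two minutes. If intake is poor, prepare it exactly as in training, or give several brief exposures. Long feeds will lower the score through satiety.

3. The driver may recruit a different set of neurons from sugar. Broad PAM drivers include cells with different, even opposing, effects. If you're using one, repeat with split-GAL4 lines for individual sugar-responsive compartments.

4. The memory may be intact but unexpressed. Check sugar preference and odour responses at the evening time point, and test separate, still hungry groups the next day alongside unstimulated controls. Recovery would indicate suppression, although continued loss wouldn't prove erasure.

5. The light may be reinforcing leftover odour. If you train in the same rig, traces of the unrewarded odour could become attractive and shrink the score. Repeat with clean tubes and odour-free lines.

If the difference survives vial exposure, matched reward strength and confirmed feeding, image the dopamine terminals under both treatments to compare response size and duration. For now, you can say that activating these neurons after training reduces later memory performance. To claim that they normally do this, you'd need to block them during the retention interval, for example with Shibire, and see memory last longer.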